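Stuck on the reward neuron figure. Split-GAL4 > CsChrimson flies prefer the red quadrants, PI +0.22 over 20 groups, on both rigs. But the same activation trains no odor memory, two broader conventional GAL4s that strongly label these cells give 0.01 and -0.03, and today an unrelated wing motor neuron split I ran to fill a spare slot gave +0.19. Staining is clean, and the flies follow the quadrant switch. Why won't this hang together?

Most likely the +0.22 is a baseline red-light preference in your split-GAL4 background. The wing motor neuron line is the giveaway: unrelated cells give nearly the same score, while two conventional drivers that do label your cells give nothing. That also explains the missing memory. Flies can see the red light, so following the switch on both rigs doesn't show that these neurons are responsible.

Cross an empty split with matching landing sites (usually attP40 and attP2) to the same CsChrimson stock. Run it interleaved with your line and the wing line, with and without retinal, aiming for 16 to 20 groups each. If you need to order it, start with your own line reared without retinal.

If everything sits near +0.2, it's background. If the empty split also prefers red but only with retinal, suspect leaky CsChrimson expression. Either way, your effect is the difference from that control, currently about 0.03 using the wing line as a stand-in. Only if your line clearly beats the empty split would I pursue a real effect masked by other cells in the broad drivers, using a second, independent split.

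I'd hold the reward figure for now. Include a known rewarding PAM split in both assays, so that a negative result is convincing, and recheck any other split results you've tested against zero.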